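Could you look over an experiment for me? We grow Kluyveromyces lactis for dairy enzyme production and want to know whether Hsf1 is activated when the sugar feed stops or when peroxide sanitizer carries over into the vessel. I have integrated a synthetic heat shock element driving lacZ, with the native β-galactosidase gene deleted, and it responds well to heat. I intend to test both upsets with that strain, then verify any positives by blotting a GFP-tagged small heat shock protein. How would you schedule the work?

Make the tagged strain first, and test both upsets with both reporters. In Saccharomyces, HSE-lacZ can pick up peroxide while largely missing glucose starvation, and tagged Hsp26 or Btn2 can behave the other way round, although all respond to heat. Your sequence could miss the feed failure and then reject the sanitizer response. Results are mixed across labs and may not transfer to your species, so check as follows.

1. Grow both strains to OD600 0.2-0.8 and verify heat induction.
2. Run a peroxide dose and time series extending into the millimolar range, including your expected carryover. Separately, compare 0.05% with 2% glucose over several hours. Transfer the mocks too, since fresh medium changes responsiveness.
3. Measure lacZ activity per milligram of protein and GFP relative to actin. Divide each treated value by its mock.
4. Assign each upset whichever reporters respond reproducibly. One is enough to make it a candidate.
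5. Verify Hsf1 dependence by mutating the heat shock elements in that promoter, since other factors can drive induction.

If neither strain responds, report only that you did not detect activation.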